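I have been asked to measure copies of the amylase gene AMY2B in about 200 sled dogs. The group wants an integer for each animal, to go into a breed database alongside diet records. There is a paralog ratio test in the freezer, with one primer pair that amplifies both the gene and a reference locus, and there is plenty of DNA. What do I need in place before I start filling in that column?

I should get the exact counts from an assay with several markers, such as multiplex ligation-dependent probe amplification (MLPA). One primer pair counts only the copies it can amplify. A primer-site variant can hide a whole copy, leaving a convincing integer that comes back on every repeat. This is established for one human beta-defensin test in Europeans. I have no rate for dogs, and no grounds to assume our primers are safe.

I will need probes at several places within the repeat, plus single-copy reference probes. If the group wants to keep the freezer assay, I will retype about 50 confidently called dogs by MLPA, including high counts, run known-copy references in both assays, and repeat the mismatches.

Ratio calls that stay lower would show undercounting, though not its cause, and would mean multi-marker typing for every dog. Finding none would still allow up to about 6% low calls. If the group accepts that, I will enter those calls as "8 detected, 9 not excluded" and so on. Otherwise, I will budget for MLPA throughout.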